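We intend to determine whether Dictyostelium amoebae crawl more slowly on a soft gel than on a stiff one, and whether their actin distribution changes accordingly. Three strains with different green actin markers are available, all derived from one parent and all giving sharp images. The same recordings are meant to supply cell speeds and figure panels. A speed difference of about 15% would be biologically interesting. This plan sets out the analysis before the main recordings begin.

The most consequential decision is which marker to use, and it will rest on a comparison with cells lacking any actin probe. Selecting by image quality or past use can miss a motility defect. In Drosophila pupal fat body with Lsp2-Gal4, LifeAct-GFP is the reporter of choice because it does not significantly affect speed. Utrophin-GFP and GMA-GFP both do, yet GMA-GFP produces none of Utrophin-GFP's obvious structural abnormalities. This knowledge covers one cell type and particular transgenes, so amoebae need their own test.

1. We will introduce the same red nuclear marker into the parent and each reporter strain. Every speed will come from this channel.
2. We will film all strains on both gels, matching developmental state, medium, temperature and frame interval. Longer intervals miss turns and reduce apparent speed. Low-magnification widefield imaging will suffice.
3. We will track nuclei automatically, correct mistakes and apply one minimum track duration, fixed beforehand to suit these cells.
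4. We will calculate each cell's speed as total path length divided by track duration, then average within each independently grown culture.
5. For each gel, we will calculate bias = (mean reporter speed / mean parent speed) − 1. Resampling cultures will provide a 95% confidence interval.
6. We will require that interval to lie within 5% of zero, a tolerance chosen to sit well below our effect of interest. A wide interval that includes zero will call for more cultures, because nonsignificance does not show that a probe is inert.
7. We will inspect confocal movies for unusually persistent meshwork, thick bundles or internal rings. A strain must pass both this inspection and the speed criterion.

The stiffness experiment will use a strain that passes. If none does, we will test lower expression or take speeds from the nuclear-labelled parent. Any new construct or fluorophore will go through these steps again.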